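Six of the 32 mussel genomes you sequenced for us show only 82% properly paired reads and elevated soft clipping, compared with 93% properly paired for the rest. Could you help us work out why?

My best bet is that those six are more divergent from the reference, through different ancestry or a cryptic species. This is particularly plausible in Mytilus, where similar-looking species hybridise and structural variation is extensive. Library problems can look similar, but the existing data should separate the possibilities.

- Divergence would give more mismatches in aligned bases, with clipping at positions shared among the six. Check a nuclear SNP PCA and species-diagnostic markers. If they separate, use a closer reference or a pangenome. Mitochondrial identity alone can mislead because of introgression and doubly uniparental inheritance.
- Short inserts would give overlapping mates and adapter sequence in the clipped 3′ ends. Trim with fastp, including poly-G tails, and remap. Falling base quality in the clipped sections instead suggests a run problem.
- Chimeric libraries, especially from degraded or low-input DNA, would give scattered, mostly unique clipping positions and excess misoriented or distant mates. These are best remade from a fresh extraction, PCR-free if possible.
- Contamination from gut contents, microbes or parasites would mainly raise the unmapped fraction, sometimes with a second GC peak. Classify the unmapped reads, and top up sequencing or re-extract from adductor muscle if mussel coverage is too low.

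Start by checking whether the six share a collection site, extraction batch, library plate or lane, and confirm that all 32 used the same reference and pipeline. Then compare them with six good samples using samtools stats, looking at mapping rate, mismatch rate, insert size and pair orientation, and inspect a few clipped regions in IGV. A shared site with recurrent clipping favours biology, while a shared batch with abnormal inserts favours preparation. Send us the six IDs, collection sites and extraction details so that we can compare them with the library records.

I would not discard or resequence them yet, as 82% properly paired can be quite usable for mussel SNP analysis. Hold back their structural variant calls until the cause is clear, since these rely directly on clipping and discordant pairs.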